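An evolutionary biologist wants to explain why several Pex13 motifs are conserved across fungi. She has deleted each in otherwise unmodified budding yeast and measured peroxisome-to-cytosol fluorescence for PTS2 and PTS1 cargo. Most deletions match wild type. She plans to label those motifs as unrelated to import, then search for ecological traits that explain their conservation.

Her search depends on those labels, so consider what produces a normal ratio. In a simplified model, N carriers with cycle time t can deliver N/t cargoes per minute. If cargo is made at rate S, delivery is J = min(S, N/t).

A deletion that slows Pex7 recycling lengthens t, yet J remains S whenever N exceeds St. Identical images can therefore come from very different cycles. A carrier knockout sets N to zero and reveals nothing about the surplus.

The informative range is S × t(wild type) ≤ N < S × t(mutant), where only wild type keeps up.

To reach it, she should repress Pex7 translation with a tetracycline riboswitch, verify matched levels by immunoblot, and remeasure every strain at native and reduced expression. Tenfold repression is a tentative start, to be weakened if wild type fails. A new PTS2 gap with normal PTS1 import earns the label "required when carrier is limiting."

Slow return also predicts carrier accumulation. She should compare organelle-pellet Pex7 with total at native expression, checking that any enrichment depends on Pex18 and Pex21. The ecological search should wait for these revised labels.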